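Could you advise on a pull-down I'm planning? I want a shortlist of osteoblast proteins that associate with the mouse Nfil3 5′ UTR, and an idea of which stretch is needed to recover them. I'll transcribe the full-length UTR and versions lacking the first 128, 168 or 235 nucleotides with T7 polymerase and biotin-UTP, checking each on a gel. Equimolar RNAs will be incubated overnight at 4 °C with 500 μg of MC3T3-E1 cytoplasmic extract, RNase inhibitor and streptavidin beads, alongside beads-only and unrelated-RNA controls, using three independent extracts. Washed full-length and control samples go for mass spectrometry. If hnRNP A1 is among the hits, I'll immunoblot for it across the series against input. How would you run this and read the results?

Let's follow the RNA first. Leftover biotin-UTP would compete for streptavidin, so we remove it, and we keep labelling light so that binding sites survive. Shorter transcripts carry fewer biotins, but a few suffice for capture. Overnight, RNA could also be nicked despite the inhibitor, leaving protein on uncaptured pieces. That would mislead us only if losses differed substantially between constructs, which we can check by recovering RNA from a bead aliquot.

Now we follow the protein. Most hnRNP A1 stays behind in the nuclei, but it is abundant and shuttles, so the extract should contain enough. It could reach the beads on our RNA or on another bound molecule. Even entirely indirect recovery would leave our answer intact, because we are asking what associates and which stretch is needed. Washing then discards weak partners, making the shortlist incomplete.

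At the blot, a falling signal could simply reflect less RNA to stick to. That should give a gradual decline roughly tracking length, whereas a required region should give a sharper drop towards a length-matched unrelated RNA.

So we run it as planned, shortlisting proteins enriched over both controls across the extracts and comparing hnRNP A1 with input at similar RNA recovery. Loss with the first deletion implicates nucleotides 1–128, with the second 129–168, and with the third 169–235. Retention throughout means the remainder suffices. We report that stretch as needed for recovery, whether through sequence or folding, and would need purified protein only to claim direct binding.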